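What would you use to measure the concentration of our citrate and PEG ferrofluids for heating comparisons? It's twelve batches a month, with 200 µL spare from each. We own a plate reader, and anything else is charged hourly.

I'd use a ferrozine iron assay on your plate reader. It's cheap, and gives heating per gram of total iron regardless of coating weight.

1. Digest triplicate 20 µL aliquots in 180 µL of 6 M HCl, capped, at 70 °C for an hour or until fully dissolved.
2. Dilute to about 1 to 5 µg Fe/mL, and prepare acid-matched iron standards spanning 0 to 10 µg/mL.
3. Mix 100 µL with 50 µL of fresh 0.1 M ascorbic acid and 50 µL of 5 mM ferrozine in 2 M ammonium acetate.
4. Read at 562 nm after 30 minutes.

Phenanthroline at 510 nm also works if you already have it. Include one retained batch on every plate to catch drift, and pay for ICP-OES once to check a sample of each coating.

Warm citric acid can etch particles, leaving iron that both assays count but that barely heats. If you coat that way, measure magnetic iron by magnetometry on one frozen aliquot per coating. If citrate falls well short of its total, comparing the particles themselves needs each batch's magnetic mass.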